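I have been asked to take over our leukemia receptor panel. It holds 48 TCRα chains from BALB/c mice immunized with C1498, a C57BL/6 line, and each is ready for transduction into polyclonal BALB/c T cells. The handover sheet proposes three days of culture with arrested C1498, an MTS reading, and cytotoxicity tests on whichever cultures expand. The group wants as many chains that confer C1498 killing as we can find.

What we want is killing, yet the sheet makes growth on tumor the entry requirement. A culture can destroy a target without expanding detectably, perhaps because the tumor gives little costimulation. I could throw away something like half of the good chains and never know. I need a second way in, through splenocytes bearing the tumor's H-2b, and **a pass on either stimulator must be enough**.

For the spleen plates, I will give C57BL/6 and control BALB/c splenocytes 25 µg/mL mitomycin C for 45 minutes at 37°C, followed by three washes. Each round-bottom well gets 300,000 of them and 100,000 responders.

The tumor plates stay, since spleen cells would miss a leukemia-specific antigen. C1498 and the BALB/c tumor A20 get 50 µg/mL for 60 minutes and are washed. Each flat-bottom well gets 50,000 tumor cells and 100,000 responders, and I will plate responders alone as well.

Both sets run side by side, in triplicate, in 200 µL for 72 hours before the MTS reading. Then I repeat the experiment independently. Within each assay I will use ANOVA with Tukey's correction, requiring the allogeneic response to be significantly above that chain's backgrounds and above the allogeneic responses of untransduced and vector-only cells.

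Everything with at least one pass then meets untreated fluorescent tumor cells at 2:1 for 24 hours. After propidium iodide staining, my score is the number of dead fluorescent targets over the total number of fluorescent targets. A keeper must kill C1498 significantly better than control T cells and leave A20 alone. This also removes chains that see something found only on spleen cells.

My guess of half has little evidence behind it, and C1498 may stimulate better than I fear. I will lay the three results side by side and count the killers that only spleen cells found. Before shelving the chains that failed twice, I will put several through the killing assay.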